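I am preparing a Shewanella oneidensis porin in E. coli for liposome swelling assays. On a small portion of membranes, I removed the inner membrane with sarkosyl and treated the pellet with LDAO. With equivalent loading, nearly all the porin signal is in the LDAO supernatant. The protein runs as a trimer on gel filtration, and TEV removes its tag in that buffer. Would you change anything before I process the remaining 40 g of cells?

Go ahead with the same procedure. Sarkosyl becomes a concern when a recombinant porin stays in the pellet after the second detergent, and in that case you would try extracting untreated total membranes. Yours moves almost entirely into LDAO, so the wash is clearing inner membrane proteins without stranding your target. You have also shown that the detergent permits tag removal.

Keep the ratio of detergent to membrane protein, the incubation times and the temperatures the same as you scale up. Save a sample of each fraction to confirm recovery, then purify as planned.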